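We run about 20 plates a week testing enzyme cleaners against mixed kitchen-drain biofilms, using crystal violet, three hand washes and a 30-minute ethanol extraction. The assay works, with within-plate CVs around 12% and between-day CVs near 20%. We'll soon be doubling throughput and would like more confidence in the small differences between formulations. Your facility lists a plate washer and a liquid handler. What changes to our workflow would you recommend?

I'd move the washes to the plate washer first, since hand washing is usually the largest source of scatter. Start with three 300 µL cycles at the slowest dispense rate, aimed at the wall, with aspiration offset and 1 to 2 mm above the bottom. Compare duplicate plates washed each way, looking for bald patches. If the washer strips the film, use slow liquid handler pipetting instead.

Use the handler for dosing, staining and extraction, keeping enzyme contact times equal, positions randomised and plates sealed against evaporation. Ethanol may leave more dye behind after some cleaners than others, which CVs won't reveal. Check by re-extracting one drained plate in 10% acetic acid for an hour, using dye standards in each solvent. If the leftover share differs between treatments, routinely sum both fractions.

To reduce between-day variation, inoculate from frozen aliquots of one pooled community, and normalise to untreated and reference cleaner wells on every plate. Run competing formulations together on at least four days, analysing day as a block. Extra days will help more than extra wells.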